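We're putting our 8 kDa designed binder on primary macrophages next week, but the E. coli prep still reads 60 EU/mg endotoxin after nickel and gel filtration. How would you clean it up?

I'd rebind it to nickel and wash with Triton X-114, provided the His tag is still on. At 1 µM, your prep contributes about 0.5 EU/mL, enough to activate primary macrophages, so aim for under 1 EU/mg.

Wash at 4 °C with 50 column volumes of buffer containing 0.1% Triton X-114, then at least 20 without detergent, since residual Triton harms cells. Elute and desalt into endotoxin-free PBS. Use fresh resin and pyrogen-free plastics, and avoid the old gel filtration column unless it has been cleaned with 0.5 M NaOH.

If the tag is gone or one round isn't enough, there are good alternatives:

- Anion exchange in flow-through mode suits a basic binder. At a pH below its pI and 50 to 150 mM NaCl, endotoxin sticks while the protein passes.
- Polymyxin B or polylysine resin is convenient for small batches, though you may lose some protein, especially an acidic one.
- A 100 kDa spin filter retains endotoxin aggregates and passes your binder, but misses endotoxin bound to it.

Try half the prep first, then retest with a spike recovery control, because detergent can mask endotoxin. Recheck concentration and binding too. On the cells, include a buffer control and, ideally, a nonbinding mutant purified the same way, and measure TNF to catch any remaining activation.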